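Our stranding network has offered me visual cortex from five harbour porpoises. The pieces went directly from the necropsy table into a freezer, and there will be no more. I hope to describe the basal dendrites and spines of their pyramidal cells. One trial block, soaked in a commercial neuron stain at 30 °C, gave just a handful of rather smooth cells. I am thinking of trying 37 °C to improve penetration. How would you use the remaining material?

I would go colder. Few cells and bare dendrites may mean that your thawed, unfixed cortex decayed before the stain arrived. Extra heat would accelerate that self-digestion. Near 0 °C, Golgi-Cox can reveal several times as many neurons and many more spines, although dendrites cannot be followed quite as far.

Start with one animal, since the evidence is slim and comes mainly from human cerebellum. Cut adjacent 3 mm pieces while they are barely thawed. Put one straight into prechilled mercuric chloride, potassium dichromate and potassium chromate, each at 1%, handling the mixture as toxic. Stand its closed jar in ice water, away from light, for 30 days, and never let the ice run out. Supply fresh cold solution on days 1, 8, 15, 22 and 28. Stain the other piece at 30 °C.

After three days in 30% sucrose, cut 100 µm cryosections. At matched depths, score cell bodies per field, spines per 100 µm and Sholl intersections, ignoring vessels. If the cold piece is better, treat all five animals that way.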